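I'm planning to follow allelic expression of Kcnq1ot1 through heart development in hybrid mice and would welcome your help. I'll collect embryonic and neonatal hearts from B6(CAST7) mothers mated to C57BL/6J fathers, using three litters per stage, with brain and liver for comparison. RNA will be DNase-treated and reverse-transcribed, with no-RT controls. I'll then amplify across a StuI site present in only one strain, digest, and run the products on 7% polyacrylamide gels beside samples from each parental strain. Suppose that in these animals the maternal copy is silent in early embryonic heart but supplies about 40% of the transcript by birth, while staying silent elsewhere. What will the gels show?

Let's label the alleles first: maternal is castaneus and paternal is B6. The parental lanes tell us which one StuI cuts, and whether digestion is complete. PCR products are unmethylated, so imprinting marks cannot affect the enzyme.

Now, what else do our steps do? DNase and the no-RT controls deal with genomic DNA, but reverse transcription with random primers can also copy unspliced Kcnq1 RNA from the opposite strand. That would matter if short-lived intronic RNA rivalled Kcnq1ot1 at our amplicon. It is more likely a minor contribution, and a strand-specific primer would guard against it.

Late PCR cycles also reanneal strands from different alleles, making heteroduplexes that resist StuI. With completely random reannealing, our 40% maternal share would look like 16% if castaneus is cut, or 64% if B6 is cut. Both alleles remain visible even at that extreme, and a single-allele sample is unaffected. Stain also favours longer fragments, so for quantification we should limit cycles and calibrate with known mixtures.

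Could castaneus variants cause the maternal expression? A reciprocal cross would test its generality, but we have supposed that it occurs in these animals, so its cause doesn't alter our bands.

We should see only the paternal B6 pattern in early embryonic heart. Maternal castaneus bands will emerge as development proceeds, giving neonatal heart a clear mixture of cut and uncut products, reflecting roughly 40% maternal transcript once calibrated. Brain and liver will keep the B6 pattern, and the no-RT lanes should be empty.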